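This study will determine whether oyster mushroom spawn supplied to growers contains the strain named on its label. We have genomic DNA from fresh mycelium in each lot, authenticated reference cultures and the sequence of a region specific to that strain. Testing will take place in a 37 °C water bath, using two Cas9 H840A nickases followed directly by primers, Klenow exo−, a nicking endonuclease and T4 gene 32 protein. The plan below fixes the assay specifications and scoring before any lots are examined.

**Primary design requirement.** The portion of each primer extending beyond the R-loop toward the other Cas9 site must have its own predicted melting temperature (Tm) above 50 °C. Klenow appears unable to clear bound Cas9, so a first-round product stops short of the opposite flap sequence. Only the second primer's 3′ overhang can bind it, and gene 32 protein reduces the stability of that contact. Judging the entire target-binding region could overstate the Tm by tens of degrees, admit primers that never amplify exponentially and lead us to reject authentic spawn.

**Construction.** We will select guides on opposing strands, separated by 100–250 bp, with both PAMs on the outside. Each primer will open with a 5′ tail bearing the nicking site. Next will come the complement of flap positions 16 through 1, numbering from the PAM-distal end. This segment tolerates Tm values of about 40–56 °C and needs little adjustment. We will then continue along the same strand, recalculating the nearest-neighbor Tm of the added bases only, until it passes. We anticipate overhangs of 15–25 bases.

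**Verification.** Before ordering, we will diagram both first-round products, truncated at the near edge of the opposite protospacer, and confirm that each overlap with the returning primer meets the requirement.

**Reactions.** DNA will be incubated with guide-loaded Cas9 for 15 minutes and amplified for 90 minutes. Each primer will be at 50 nM. Gene 32 protein will be raised from the basic 2 µM to 8 µM because the input is genomic.

**Scoring.** Capture and reporter peptide nucleic acid probes will target the central amplicon so that primer dimers are not counted. A valid run requires a positive reference strain and no specific signal from other strains or without Cas9. Two gel bands about 20 bp apart are acceptable.

**Limitations.** The obstruction is inferred, and the threshold rests on experience. Any change of enzymes or temperature will prompt an overhang-length series on reference DNA. Heavily degraded extracts will be replaced, since their performance is unknown.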